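It is easy to read a poor nanopore run from a positive blood culture as a shortage of microbial DNA. Yet culture has already supplied plenty. Extra steps to remove human cells can leave impure extracts that quickly disable the pores, probably because contaminants come along.

A negative parasite PCR on cat faeces can mislead too. Magnetic-bead purification may leave inhibitors that delay amplification or hide the parasite altogether, as added control DNA reveals. In each case the target is present, but the preparation impairs the system meant to detect it.

**Exercise**

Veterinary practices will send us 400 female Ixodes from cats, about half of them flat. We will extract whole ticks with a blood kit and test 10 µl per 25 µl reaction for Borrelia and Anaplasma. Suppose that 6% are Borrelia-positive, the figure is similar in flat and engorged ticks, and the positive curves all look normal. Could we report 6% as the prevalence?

**Solution**

Tick extract corresponds to the impure preparation, and the polymerase reaction to the pores. Interference would turn infected ticks into negatives, making 6% too low.

Neither reassuring observation excludes this. Ticks that have attached can yield inhibitory extracts at any feeding stage. And whereas faecal extracts often delay amplification, these tend to fail entirely or work normally, with each target affected differently. The good curves say little about the blank wells.

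Not every laboratory finds the problem, so measure it. Choose 40–50 negative extracts, flat and engorged, and run 2, 5 and 10 µl with both targets spiked in, plus a spike-only control. Accept a volume only when neither target fails in any extract, expecting about 2 µl. Retest all negatives at that volume in duplicate before calculating prevalence.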